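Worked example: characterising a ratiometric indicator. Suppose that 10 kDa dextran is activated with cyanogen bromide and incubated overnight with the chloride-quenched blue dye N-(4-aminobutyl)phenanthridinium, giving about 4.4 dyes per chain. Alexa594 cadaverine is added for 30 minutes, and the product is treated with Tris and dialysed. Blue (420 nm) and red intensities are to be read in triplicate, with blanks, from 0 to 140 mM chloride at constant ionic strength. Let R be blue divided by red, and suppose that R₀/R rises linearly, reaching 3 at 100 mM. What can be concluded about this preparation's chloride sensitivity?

Start with what your ratio responds to. Chloride collides with excited phenanthridinium and quenches its blue emission, while Alexa594 is essentially indifferent to chloride over this range. Dividing blue by red cancels differences in the amount of conjugate, so R₀/R should follow the Stern–Volmer relation, 1 + K[Cl⁻].

One concern is that the two dyes share a small chain. Alexa594 could accept energy from the blue dye or form a contact complex with it, dimming it and changing its response. Energy transfer would shorten the blue lifetime and lower K, and could add some chloride-dependent emission to the red channel. However, you are calibrating the finished conjugate, so any such effect is already included in the slope. To undermine a single constant, it would have to create populations with very different sensitivities or strongly distort the reference. That would tend to bend the plot, and yours is linear. The interaction would matter if you borrowed the free dye's constant, which you have no need to do.

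Could something else give this signal if the sensor did not respond to chloride at all? In that case you would expect R₀/R to stay near 1. Ionic strength is fixed, blanks remove background, and chloride does not absorb appreciably at these wavelengths. The red signal would have to triple to explain the result alone, which is implausible and would be obvious in your raw readings. Weak quenching by the replacement anion could slightly lower the slope, but would not create it.

You can conclude that this preparation is a working ratiometric chloride indicator, with an effective Stern–Volmer constant of (3 − 1)/0.100 M, or 20 M⁻¹. Its ratio halves at 50 mM and falls to about 26% of the chloride-free value at 140 mM. You can calculate chloride as 50 mM × (R₀/R − 1) for this batch under the same buffer, temperature and optical settings.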